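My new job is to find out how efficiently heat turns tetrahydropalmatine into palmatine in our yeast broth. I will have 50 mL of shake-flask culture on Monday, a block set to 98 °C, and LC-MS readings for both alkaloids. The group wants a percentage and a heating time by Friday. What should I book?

I need the block for two full days. Most of the precursor will disappear by Monday afternoon, but stopping then could cost me about three quarters of the palmatine I would have at 36 hours. Palmatine has to set the endpoint.

The broth may contain plenty of it already, so I will first measure unheated precursor (S0) and palmatine (P0) in micromolar, with product standards extending to their sum. My percentage will be 100 × (P − P0)/S0, where P is palmatine after heating. I can't borrow someone else's value when broths give anything from about a third to 80%.

Since the plateau time isn't settled, I will pull sealed triplicates with matching air headspace at 0, 4, 12, 24, 36 and 48 hours. Weighing them before and after will let me correct for evaporation, and I will include spares.

If the last interval still shows a gain beyond replicate scatter, the spares stay in longer. Otherwise, I will report the maximum net yield and the earliest time that reached it.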